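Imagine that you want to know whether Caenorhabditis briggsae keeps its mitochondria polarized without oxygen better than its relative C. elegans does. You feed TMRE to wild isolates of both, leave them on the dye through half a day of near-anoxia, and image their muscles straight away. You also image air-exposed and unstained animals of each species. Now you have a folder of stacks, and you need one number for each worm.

You actually need to measure two things. In C. elegans, this treatment makes mitochondrial proteins aggregate, and TMRE lights up the clumps. Average everything, and the species that aggregates more may seem better polarized. We cannot assume that C. briggsae has these puncta, so look first, and skip exclusion where they are absent.

Start with sharp, unsaturated slices, subtract the unstained background, and include even faint mitochondria in your mask. Teach a detector the size, roundness and local contrast of blindly marked puncta, and hold those settings constant. Now comes the crucial move: remove each punctum with a margin of about one resolution width. The median of what survives, normalized to that species' same-day air controls, estimates relative potential. Puncta per field, reported with the area fraction removed, are your second measurement.

We do not know how large the error is, so compare answers with and without removal, vary the settings, and inspect overlays. Use an aggregate reporter to rule out polarized fragments. Then apply FCCP, which should extinguish the surviving signal, and see what the puncta do.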